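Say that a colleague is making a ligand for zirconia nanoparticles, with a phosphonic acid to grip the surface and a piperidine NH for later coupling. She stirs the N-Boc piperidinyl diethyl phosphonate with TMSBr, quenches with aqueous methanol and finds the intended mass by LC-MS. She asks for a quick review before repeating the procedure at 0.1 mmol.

Finding the intended mass doesn't establish purity. This one-pot deprotection can also alkylate the piperidine nitrogen, blocking her coupling site. She should look for a peak 28 units higher, which could be N-ethyl product or leftover monoester. Unless it is absent, she should change the next run as a precaution. She should dry the substrate with 3.5 equivalents of 3-mercaptopropyl silica, add dry acetonitrile and 6.0 equivalents of triethylamine, and only afterward add 5.0 equivalents of TMSBr at 0 °C, then stir at room temperature for 12–48 hours.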